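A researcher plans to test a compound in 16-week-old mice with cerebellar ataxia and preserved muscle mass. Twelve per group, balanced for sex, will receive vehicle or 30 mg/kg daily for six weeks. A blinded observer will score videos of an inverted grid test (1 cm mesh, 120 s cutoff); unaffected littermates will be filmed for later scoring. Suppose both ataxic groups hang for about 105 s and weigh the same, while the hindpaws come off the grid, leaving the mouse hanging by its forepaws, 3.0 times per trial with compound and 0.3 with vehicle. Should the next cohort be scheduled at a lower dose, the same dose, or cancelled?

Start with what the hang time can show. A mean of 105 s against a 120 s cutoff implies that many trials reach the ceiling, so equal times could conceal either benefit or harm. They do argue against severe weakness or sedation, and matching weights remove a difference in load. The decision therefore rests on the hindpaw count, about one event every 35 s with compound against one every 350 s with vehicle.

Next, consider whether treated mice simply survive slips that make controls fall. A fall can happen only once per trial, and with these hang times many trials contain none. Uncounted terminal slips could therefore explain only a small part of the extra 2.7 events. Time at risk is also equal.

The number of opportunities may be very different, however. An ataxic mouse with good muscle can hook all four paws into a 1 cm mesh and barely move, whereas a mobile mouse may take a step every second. Is a release then an error at all? A mouse that gives up two supports and swings back repeatedly, without falling sooner, may simply be able to afford it. Logic leaves slipping possible, so the direction has to come from what has been found experimentally. Healthy mice tend to let their hindpaws go while climbing, and ataxic mice with preserved strength stay attached and make short pauses. That evidence is narrow, and it does not prove that the releases are voluntary.

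Schedule the next cohort at the same 30 mg/kg, with improvement as the provisional reading. Counting releases as failures risks discarding a useful dose. Have the blinded observer score the littermate videos, where frequent releases would support a shift towards normal.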